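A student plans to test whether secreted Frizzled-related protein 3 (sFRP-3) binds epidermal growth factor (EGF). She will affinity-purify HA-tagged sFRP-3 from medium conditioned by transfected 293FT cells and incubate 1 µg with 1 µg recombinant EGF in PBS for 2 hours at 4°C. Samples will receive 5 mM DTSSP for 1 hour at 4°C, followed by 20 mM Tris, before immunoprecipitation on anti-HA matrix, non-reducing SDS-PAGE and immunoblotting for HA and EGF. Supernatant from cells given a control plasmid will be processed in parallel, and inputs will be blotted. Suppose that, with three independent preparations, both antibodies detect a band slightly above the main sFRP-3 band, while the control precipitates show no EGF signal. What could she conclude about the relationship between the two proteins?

I first want to know what the shifted band contains. EGF is about 6 kDa, so adding one molecule to sFRP-3 should give just this small shift. Cross-linker decoration alone could alter mobility, but would not make the band react with anti-EGF.

What else differs between sample and control? The control lacks any HA-tagged protein, so it excludes EGF sticking to the matrix, but it cannot cancel chance cross-linking to the bait. I have to size that separately. Assuming roughly 100 µl, she has about 0.3 µM sFRP-3 and 1.6 µM EGF. At those concentrations, unbound molecules are rarely within reach of a linker about 1.2 nm long, and excess DTSSP caps their few available amines while also hydrolysing. Tris quenches the remainder before the beads concentrate anything. Chance coupling might give a trace on a long exposure, but I doubt it would give a clear, reproducible band.

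I also wonder about a co-purifying protein bridging the two, since it could be absent from the mock preparation. However, a bridge surviving SDS would have to be covalently included and add its own mass, and the small shift leaves little room for that.

I would conclude that sFRP-3 and EGF associate in vitro, most likely directly and with one EGF in the detected complex. This does not establish affinity, binding in tissues or inhibition of EGF signalling. An unrelated HA-tagged bait and a binding measurement without cross-linker would be sensible next steps for defining specificity and strength.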